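Microarray software is meant to find stretches of DNA that a person has gained or lost. Its score rises with the number of probes covered as well as with signal strength. Demanding a higher score therefore removes many short, real variants, while long, shallow artifacts can survive. Whenever a filter tests something that true cases can lack, one class of them disappears.

Exercise.

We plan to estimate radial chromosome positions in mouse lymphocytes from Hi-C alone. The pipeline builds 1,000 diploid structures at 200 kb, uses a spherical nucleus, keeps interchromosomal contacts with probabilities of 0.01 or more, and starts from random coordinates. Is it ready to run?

Solution. The probability limit, like the array score, treats a small value as a false one. Rare contacts between chromosomes correspond to the short variants, except that they act collectively, so losing them can displace whole chromosomes. In fibroblast models this distorts radial profiles, and we should suspect the same in lymphocytes.

Revise the plan first. For fibroblasts at this population size and resolution, even 0.008 discards too much, and simulations support about 0.002, or two structures per thousand. Begin with that target, adding contacts in descending stages. To test it for mouse, treat one population as truth, simulate its contact map, and rebuild it three times at each of several cutoffs. Adopt a cutoff that recovers the known radial profiles, then check the real model against imaging.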